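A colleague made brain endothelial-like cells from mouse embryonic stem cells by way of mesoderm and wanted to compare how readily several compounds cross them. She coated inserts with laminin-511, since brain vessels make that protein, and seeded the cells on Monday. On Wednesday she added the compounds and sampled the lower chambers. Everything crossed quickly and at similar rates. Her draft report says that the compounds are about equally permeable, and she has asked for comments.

Assaying 48 hours after seeding is customary for many human stem-cell models, but these mouse cells need about a week to tighten. Leakage between immature cells inflates permeability and can make different compounds look alike, so her conclusion is premature.

She should repeat the experiment on 80 µg/mL collagen IV plus 20 µg/mL fibronectin, which can give roughly twice the resistance of laminin-511. She should seed 1 × 10⁶ cells/cm² and change the medium daily, always including 10 µM retinoic acid, without which the barrier stays weak.

Each day she should record transendothelial electrical resistance (TEER), calculated as (resistance − blank resistance) × area. Low readings on days 2–3 are normal. Transport belongs on the plateau, within days 5–10 and usually on day 7 or 8, using inserts at 300 Ω·cm² or above. That cutoff comes from antibody work, so she should check it with a non-transported control of similar size to her compounds.

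The evidence for this schedule is limited to one cell line, so her own TEER curve should settle the date.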